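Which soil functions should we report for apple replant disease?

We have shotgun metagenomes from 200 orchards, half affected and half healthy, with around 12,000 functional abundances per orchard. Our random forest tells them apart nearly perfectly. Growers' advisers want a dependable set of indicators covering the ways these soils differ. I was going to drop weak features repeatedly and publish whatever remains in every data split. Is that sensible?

Your near-perfect classification is a reason to watch the pruning closely. A few functions may carry the prediction while other good indicators get thrown away, and AUC will give no warning.

Save every round. Use ten train/test splits, and score functions within each by their mean normalized Gini importance from 20 forests, changing seeds and validation holdouts. Draw a chord across the ranked scores and cut where the curve drops farthest below it. Do this up to five times, refitting each time. Tabulate median AUC beside the numbers of functions chosen always, at least eight times, and ever. Should the top-AUC round offer only a handful, go back to the first or second.

Be careful about swapping in SHAP. A single missed cutoff disqualifies an indicator, so a less steady ranking can wipe out your consensus with accuracy intact. Not every lab finds Gini steadier, and soil may behave differently, so compare selection frequencies with the splits held fixed. Then test the indicators in other orchards.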